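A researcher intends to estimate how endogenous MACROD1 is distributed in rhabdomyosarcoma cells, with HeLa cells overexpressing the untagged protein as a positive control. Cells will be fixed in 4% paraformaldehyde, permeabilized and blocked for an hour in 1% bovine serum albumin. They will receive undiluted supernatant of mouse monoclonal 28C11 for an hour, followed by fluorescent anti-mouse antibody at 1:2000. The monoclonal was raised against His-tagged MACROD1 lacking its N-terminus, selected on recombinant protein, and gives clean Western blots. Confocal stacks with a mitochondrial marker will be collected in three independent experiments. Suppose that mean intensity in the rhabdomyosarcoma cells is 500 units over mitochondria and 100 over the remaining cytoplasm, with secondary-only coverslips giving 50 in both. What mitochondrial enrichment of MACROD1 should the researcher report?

I first take off the background, since the secondary-only signal contributes to both regions. That leaves 450 units over mitochondria and 50 over the remaining cytoplasm, whereas dividing the raw values would understate the contrast.

I wonder whether the truncated immunogen could bias what the antibody sees. MACROD1's N-terminus carries its mitochondrial targeting sequence, which is removed on import, so an epitope in the remainder should be present in both precursor and mature protein.

Undiluted supernatant could also give some nonspecific binding that secondary-only coverslips miss. The small denominator is sensitive to this: another 25 units of uniform background would raise the ratio to 17. However, neat hybridoma supernatant is an ordinary working reagent, and uniform binding would only make the estimate conservative. To create false enrichment, the antibody would need to bind another mitochondrial protein strongly. Clean blots and agreement with MACROD1's known location make that unlikely, although a knockdown would test it directly.

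I would report about ninefold mitochondrial enrichment, calculated as (500 − 50)/(100 − 50). This is the ratio of background-corrected mean staining intensity over mitochondria to that over the remaining cytoplasm, rather than the share of total cellular MACROD1 in mitochondria.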